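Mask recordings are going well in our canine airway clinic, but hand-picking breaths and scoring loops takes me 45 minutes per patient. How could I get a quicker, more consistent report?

I'd automate breath selection and measurement with one R or Python script, leaving you a short visual check. Five to ten minutes per patient is a reasonable target.

- Export raw flow, ideally at 100 Hz or more, check the zero, and end each expiration at the next sustained inspiration so that noise doesn't cut it short.
- Reject panting, sighs, movement, and breaths whose inspired and expired volumes differ by more than about 10%. Start by also excluding durations more than 20% from the median.
- Take the first ten acceptable breaths, flagging recordings with fewer than five.
- Report medians and spread for rate, tidal volume per kilogram, expiratory to inspiratory time ratio, peak flows, and flow ratios at half tidal volume. These replace most subjective loop scoring.
- Add the fraction of expiratory time spent below 25% of peak expiratory flow after the peak. Severe bronchial collapse can give fast emptying then a long, slow tail, which moves too little air to show well on loops. Provisionally review values above 0.14, excluding leaks and pauses, and validate that cutoff against blinded bronchoscopy.
- Produce one page with overlaid loops, flow-time and volume-time plots, previous results, and the full trace showing rejected breaths.

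Tune the rules on about twenty recordings you've already scored, then freeze them and check agreement on a fresh set. Include severe cases, because filters can discard the very abnormality you want to see.

If nobody codes, try your acquisition software's macros feeding a spreadsheet template. Commercial respiratory software is better if several people need a supported system. Either way, pressing an event marker during quiet breathing will save a lot of searching.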